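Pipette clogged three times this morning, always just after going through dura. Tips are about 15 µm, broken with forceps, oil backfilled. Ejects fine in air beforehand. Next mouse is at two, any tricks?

Most likely the tip is picking up dura or blood on entry, so open the dura first. For the two o'clock mouse:

1. Prepare three or four fresh pipettes at 20 to 30 µm. Bevel them if you can, or choose clean, angled breaks under the scope.

2. Spin the injectate briefly and load from the top. Check that the oil column has no bubbles, because trapped air can let a pipette eject in air yet stall in tissue.

3. Nick the dura with a bent 30 gauge needle, rinse with saline until any bleeding stops, and keep the opening wet.

4. Test a droplet immediately before entry. Tips dry quickly, so park yours in saline during any delay.

5. Lower slowly, go about 50 µm past the target, and come back up before injecting. Watch the boundary between oil and injectate to confirm flow.

If it blocks again, withdraw, touch the tip with a wet swab and eject into a saline drop. Failing that, trim or replace it and zero your depth again. Don't try to force it clear in the brain, where the whole volume can release at once. If a clean tip still stalls, check the seals and plunger for a leak.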